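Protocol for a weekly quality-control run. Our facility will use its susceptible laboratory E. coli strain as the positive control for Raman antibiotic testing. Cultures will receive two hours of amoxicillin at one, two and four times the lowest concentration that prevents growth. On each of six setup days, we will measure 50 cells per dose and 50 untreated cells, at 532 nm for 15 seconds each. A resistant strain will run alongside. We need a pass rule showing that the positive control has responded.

The pass rule will be chosen after viewing single cells. Amoxicillin displaces the spectra of a susceptible laboratory E. coli strain in two opposing directions, with roughly half unchanged near the lowest inhibitory dose. A culture mean therefore shows only part of the response.

All spectra will be cleared of glass and fluorescence background, normalised over 650–1750 cm⁻¹, and expressed as differences from the same strain's untreated mean that day. Each dose and day will get its own plot of the first two principal components, with controls overlaid. An absent shift will trigger signal checks and plating, while a clear one-sided shift will favour a simple threshold.

If treated cells flank the controls, four days' full spectra from the susceptible strain will train a radial-kernel support vector machine to distinguish inhibited from untreated cells. A run will use eleven treated cells and eleven controls, and pass when at least six treated cells are classified as affected.

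Because this vote is not known to outperform a mean-based threshold, both will be scored on the remaining two days, including the resistant strain. The more accurate becomes the weekly rule.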